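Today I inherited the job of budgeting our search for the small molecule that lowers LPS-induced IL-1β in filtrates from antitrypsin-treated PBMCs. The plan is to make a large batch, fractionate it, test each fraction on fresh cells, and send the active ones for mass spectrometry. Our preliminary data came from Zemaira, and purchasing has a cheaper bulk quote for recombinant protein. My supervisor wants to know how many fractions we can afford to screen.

First I need starting material with activity to follow. That activity tracks free Cys232, plentiful in Zemaira after its reducing purification step. Thiol-poor recombinant protein, like Prolastin, could leave every fraction blank. Potency in ATP assays would be no reassurance, since those favour oxidized protein.

Before ordering, I'll request a sample, exchange its buffer, and compare its fluorimetric, blank-corrected moles of thiol per mole of protein with our working lot's. If it is low, I'll budget for thiol-rich stock. The link is only a thinly sampled association, so I'll also confirm suppression with unfractionated filtrate.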